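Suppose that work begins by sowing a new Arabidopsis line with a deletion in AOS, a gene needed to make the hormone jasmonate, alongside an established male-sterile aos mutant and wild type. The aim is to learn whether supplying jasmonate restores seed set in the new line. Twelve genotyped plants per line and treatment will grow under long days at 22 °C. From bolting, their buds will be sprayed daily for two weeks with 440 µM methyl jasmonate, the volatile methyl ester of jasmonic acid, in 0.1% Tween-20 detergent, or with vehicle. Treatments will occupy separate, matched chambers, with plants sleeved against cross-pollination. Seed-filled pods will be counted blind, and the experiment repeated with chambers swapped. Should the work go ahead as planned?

AOS acts early in jasmonate synthesis, so its loss leaves the machinery for activating and sensing the hormone intact. Methyl jasmonate is converted to jasmonic acid and then to the active isoleucine conjugate, all downstream of the block. The treatment should therefore be capable of restoring filament elongation, pollen maturation and anther opening.

Seeds could also appear if stray wild-type pollen reached the mutants, whose female organs remain fertile. The sleeves guard against this, and any leakage should show up in the vehicle-treated established mutant. Fertile heterozygotes could likewise resemble rescued plants, but genotyping excludes them. Any effect of wetting, detergent or handling is shared by the vehicle group, and blind counting of seed-filled pods avoids mistaking empty pod growth for fertility.

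Volatility could blur a real difference, since vapor reaching the control plants might rescue them too. Separate chambers remove that route. They also tie treatment to chamber within a single run, but the swap resolves this, because a chamber effect would stay with the chamber while a hormone effect would follow the spray.

A true rescue might be missed if buds received too little hormone or received it at the wrong age, as they respond only during a short period before opening. Daily spraying for two weeks will catch many successive buds in that period, and 440 µM, about 0.01%, is a suitable dose with a wetting agent. Flowers developing after treatment may be sterile again, but that does not remove pods already filled. The established mutant will show whether delivery worked, making a failure confined to the new line interpretable, while treated wild type will reveal any harm from the spray. With a baseline near zero and many flowers on each of twelve plants, a useful restoration should be easy to detect in both runs.

The design is very likely to answer the question asked, and the work should go ahead as planned.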